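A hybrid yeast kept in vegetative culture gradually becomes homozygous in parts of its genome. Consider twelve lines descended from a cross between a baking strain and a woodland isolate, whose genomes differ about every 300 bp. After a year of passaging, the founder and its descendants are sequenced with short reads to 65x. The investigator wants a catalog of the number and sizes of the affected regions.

The catalog depends heavily on how many markers a region must contain. True events are rare, and shared alignment errors can make two or three neighboring heterozygous sites appear homozygous. Unique mapping and indel realignment do not fully prevent this.

Using founder-heterozygous sites callable in every line, identify runs matching one parent and examine depth for copy loss. Admit runs of ten or more SNPs, and only afterward merge neighbors. Anything smaller remains a candidate until independently confirmed. Filter by marker number, since a physically short tract in a SNP-rich region may be well supported.

The value ten comes from limited evidence and should be calibrated. Dissect tetrads from several of the lines and sequence all four haploid products. A true tract segregates 4:0, while a 2:2 or occasional 3:1 pattern reveals retained heterozygosity. Calculate the proportion contradicted at each SNP count and adopt the smallest minimum that excludes every contradiction. If n independent tracts pass without failure, the 95% upper bound on their error rate is about 3/n.

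Here, ten markers span roughly 9 × 300 bp, or 2.7 kb, so the catalog will underrepresent smaller conversions.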